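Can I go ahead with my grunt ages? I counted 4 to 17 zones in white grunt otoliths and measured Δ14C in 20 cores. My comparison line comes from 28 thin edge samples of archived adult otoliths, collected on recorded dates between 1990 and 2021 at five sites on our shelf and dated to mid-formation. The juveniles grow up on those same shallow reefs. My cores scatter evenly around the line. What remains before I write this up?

**Best answer:** You only need the usual check for age bias.

Agreement can mislead when the line is borrowed from a coral that records different Δ14C from local fish. On the post-1980 decline, a high coral makes counts that are too low look correct. Your line, however, already comes from otolith material of known date, formed where your juveniles live. Use it as it stands.

Date each core as capture year − zone count + spawning time as a fraction of the year + half the period sampled, in years. Plot the cores against the line's 95% prediction intervals and sum their squared residuals. Repeat that sum with all ages shifted by one, two and three years in each direction.

If the minimum falls at zero, report that the results support your counts over the ages sampled. A minimum after adding years would indicate underageing, and one after subtracting years would indicate overageing. Show all seven sums, because a near tie between neighbouring shifts leaves a one-year bias unresolved.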